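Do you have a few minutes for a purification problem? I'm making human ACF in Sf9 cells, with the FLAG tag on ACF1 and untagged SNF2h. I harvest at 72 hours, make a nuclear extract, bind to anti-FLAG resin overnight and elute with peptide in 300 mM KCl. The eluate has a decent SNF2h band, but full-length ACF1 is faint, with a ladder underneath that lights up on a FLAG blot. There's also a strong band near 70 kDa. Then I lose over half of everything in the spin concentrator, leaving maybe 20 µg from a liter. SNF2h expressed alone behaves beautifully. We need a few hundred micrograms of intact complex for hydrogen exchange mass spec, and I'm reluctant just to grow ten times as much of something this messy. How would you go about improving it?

I'd fix ACF1 degradation before scaling up. The FLAG ladder suggests proteolysis, and the 70 kDa band is probably Hsp70 on poorly folded ACF1, unless it is also FLAG positive.

Run 50 mL cultures, harvesting at 48, 60 and 72 hours with ACF1:SNF2h virus ratios of 1:1, 1:3 and 3:1. Boil some cells directly in SDS and blot beside the extract. If the ladder is already there, harvest earlier, and remake the virus if it persists. If it appears during purification, work fast and cold with fresh inhibitors, including E-64 or leupeptin for the viral cathepsin. Either way, bind for only two hours.

To remove Hsp70, wash twice for ten minutes with 2 to 5 mM ATP and 5 to 10 mM MgCl2, then wash out the nucleotide.

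Skip the concentrator, where the complex probably sticks or aggregates. Dilute to about 150 mM KCl, load a tiny Q column and step elute with around 400 mM KCl and 10% glycerol, saving the flowthrough. Ask your mass spec colleagues about concentration and detergent first, since a few micromolar may suffice.

If fragments persist, add a Strep tag at ACF1's other end and select for both tags. Once gel filtration shows a clean complex, scale up, still budgeting for several liters.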